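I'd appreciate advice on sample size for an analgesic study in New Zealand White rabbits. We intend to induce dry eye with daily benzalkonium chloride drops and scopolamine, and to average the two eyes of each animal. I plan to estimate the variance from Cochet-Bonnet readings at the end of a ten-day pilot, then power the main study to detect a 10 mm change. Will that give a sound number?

Only if the pilot samples the state that you'll later treat. You would be taking one early snapshot of a tissue under continuing attack. Such tissue can move between phases, and a mean and spread from one phase may say little about another.

Guinea pigs given 0.2% benzalkonium chloride plus scopolamine show how large the difference can be. Around day 10 they barely respond to corneal touch, probably because of acute injury. By day 21, still on the same doses, they are hypersensitive. This rests on limited evidence and doesn't establish what rabbits do, but it is grounds for checking. If your rabbits were numb, readings could bunch at the bottom of the scale. You might then underestimate the variance and recruit too few, besides starting treatment with no hypersensitivity to reduce.

Extend the pilot to at least three weeks, with constant dosing, saline controls, veterinary monitoring and humane endpoints. Take pre-induction readings, followed by serial filament and slit-lamp examinations. Don't treat early numbness as permanent. Look for a period when edema and ulcers have largely settled, dry eye persists, and sensitivity exceeds control values. If it appears, use that period for both your variance estimate and the main study's baseline, and continue induction throughout treatment.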